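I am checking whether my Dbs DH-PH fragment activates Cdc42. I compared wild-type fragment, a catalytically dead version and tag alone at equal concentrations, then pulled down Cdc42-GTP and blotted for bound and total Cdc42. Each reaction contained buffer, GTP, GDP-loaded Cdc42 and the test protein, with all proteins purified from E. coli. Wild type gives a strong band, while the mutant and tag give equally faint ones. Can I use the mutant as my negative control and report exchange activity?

Divide bound Cdc42 by total Cdc42 for each reaction, and compare wild type with the mutant as you planned. The mutant is a suitable negative control here.

A dead DH domain can mislead when it is overexpressed in cells. There it may compete for non-muscle myosin II, which binds and inhibits Dbl-family GEFs, and so free endogenous GEFs to activate Cdc42. Your tubes hold only purified components, with neither myosin nor a reserve of inhibited GEF to release. The agreement between mutant and tag fits that reading.

Repeat the assay with independent preparations, keep exposures within the linear range, and stop all reactions at the same time. Cdc42 exchanges nucleotide slowly by itself, so some background is expected. If you want a rate, collect several early time points. You can then report that the fragment promotes exchange and that the mutation impairs it.

No myosin experiments are needed. Should you later move into cells, where findings on displacement vary between groups, check the mutant against the tag again.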